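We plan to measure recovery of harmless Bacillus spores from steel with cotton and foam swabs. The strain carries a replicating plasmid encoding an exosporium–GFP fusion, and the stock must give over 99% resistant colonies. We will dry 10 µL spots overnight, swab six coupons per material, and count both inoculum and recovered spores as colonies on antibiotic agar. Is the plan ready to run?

A resistance check on a fluorescent strain invites the worry that presence is standing in for performance. Ageing flies illustrate the danger, as their nerve branches can look intact while the synapses decay. Similarly, plasmid fusions can leave many spores dark despite 99% retention, which is why fluorescence counts favour dimmer single-copy integrants, with over 90% labelled.

Such an error needs a further step between what is checked and what is counted. This plan has none. The test is growth on antibiotic, and so is the final readout. A dark resistant spore counts exactly as a bright one does.

The plan is ready with the existing strain. Plate serial dilutions, divide recovered colony-forming units by those applied, and compare the two swab materials across coupons.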